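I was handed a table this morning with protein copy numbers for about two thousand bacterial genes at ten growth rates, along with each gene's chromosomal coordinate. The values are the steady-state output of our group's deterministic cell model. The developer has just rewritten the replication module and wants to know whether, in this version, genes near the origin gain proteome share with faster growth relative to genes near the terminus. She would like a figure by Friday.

My first thought is whether one table is enough. If these were measurements meant to reveal a general property of a species, I would doubt it. One study's errors and choice of media can flip individual slopes and hide or reverse a chromosome-wide trend. I would then fit each available dataset, combine the slopes by inverse variance, and subsample conditions to look for remaining attenuation.

These numbers, though, come from a deterministic model, and the question is about that model. There is no measurement error or laboratory offset, and a rerun would give the same table. Published slopes could not tell me what her code does. A direct fit will answer her, so this is my plan.

1. I will divide each copy number by the total at that growth rate, so that a rise in overall protein content does not count as a gain in share.

2. I will list any genes that the model sets to zero and leave them out of the logarithmic fits.

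3. For each remaining gene, I will regress ln(fraction) on growth rate and keep the slope k. Residuals here indicate curvature, so I have no reason to weight genes by their standard errors. I will plot the worst fits to see whether a slope summarizes them fairly.

4. I will calculate position x as the distance from the origin along the gene's chromosome arm divided by that arm's length, giving 0 at the origin and 1 at the terminus.

5. I will plot k against x, add an ordinary least-squares line, and report its gradient and the correlation.

A downward line will mean that genes near the origin gain relative share as the model grows faster. A flat or rising line will also be a real property of this version, and she should hear about it. The caption will give the code version and parameter settings.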